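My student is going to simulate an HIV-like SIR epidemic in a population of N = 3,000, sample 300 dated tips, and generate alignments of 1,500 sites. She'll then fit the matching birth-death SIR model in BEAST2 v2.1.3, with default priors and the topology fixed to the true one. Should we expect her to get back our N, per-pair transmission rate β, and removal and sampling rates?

Even with the right model, two of your inputs leave nearly the same mark on the output. When turning one up can be undone by turning another down, working backwards recovers their joint effect more reliably than either input. For her epidemic, that joint effect is early growth through βN, and knowing the topology doesn't separate the two.

She will probably do well on removal and sampling. But N may come back near 15,000, with β around a tenth of what she entered, even from converged chains. The trade-off permits such errors without explaining their sign, which remains a puzzle for this version and its default priors. She could lose weeks hunting for a bug in a sound simulator.

Since labs don't all see this bias, have her measure it across several independently simulated epidemics, recording N, β and βN for each. Then have her analyse the same alignments by approximate Bayesian computation with a tree-shape kernel. She should build and time-scale a maximum-likelihood tree, simulate about ten 300-tip trees per proposal, ladderize and rescale them all, and average the normalized similarity scores. If the pattern holds for her, this should land much nearer 3,000 and the true β, but do worse on removal and sampling. In that case, she should use it for N and β and keep BEAST2 for the other two.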